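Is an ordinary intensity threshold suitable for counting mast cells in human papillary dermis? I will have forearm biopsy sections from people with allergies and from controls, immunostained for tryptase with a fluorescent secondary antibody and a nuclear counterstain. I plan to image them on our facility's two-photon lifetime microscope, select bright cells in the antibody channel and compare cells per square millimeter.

Yes, ordinary thresholding and counting suit this job.

Selecting bright objects becomes a concern in label-free imaging of living dermis at 760 nm. There, presumed mast cells with long lifetimes have much weaker autofluorescence than short-lifetime ones and may be undercounted. Your cells will be detected through a tryptase stain, so their natural brightness doesn't decide which get counted, even on the same microscope.

1. Prepare both groups alike, with the same fixation, section thickness and staining procedure. Put allergy and control samples in each batch so that batch differences don't look like biology.
2. Include a known positive section and a control without primary antibody. These show that the stain works and how much background to expect.
3. Use low power suitable for sections, and hold acquisition settings constant. At 760 nm, that means 3–5 mW, because the power used deep in living skin can burn a section.
4. Code the slides and choose fields by a systematic rule. Outline the papillary dermis consistently, leaving out folds and tears.
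5. Set the antibody-channel threshold from your staining controls, and apply the same rule to both groups.
6. Count tryptase-positive cell bodies that contain a nucleus. Review the overlays to separate touching cells and reject fibers or loose granules.
7. Divide each person's total count by the dermal area examined, in square millimeters. Compare the groups with the person as the unit, since fields from one biopsy aren't independent.

Report the result as the density of tryptase-positive cells, along with section thickness and your counting rule. You don't need lifetime fits or a brightness calibration in living skin, so go ahead with the count you planned.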